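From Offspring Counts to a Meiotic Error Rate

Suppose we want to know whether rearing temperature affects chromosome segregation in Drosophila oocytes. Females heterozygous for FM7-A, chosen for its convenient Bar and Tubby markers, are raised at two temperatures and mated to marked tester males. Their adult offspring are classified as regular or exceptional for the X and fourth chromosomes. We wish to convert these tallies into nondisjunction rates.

Rebuild the females first, using an intact balancer and fourth chromosomes from an unrelated stock. The reason follows from how counts arise. Each class's expected count is proportional to its frequency at fertilization multiplied by its survival, so recovering error rates requires knowing survival. FM7-A, however, is an X;4 translocation with its essential X tip and rDNA on an unmarked fourth. Balancer sons lacking that fourth have zero survival, and corresponding daughters have only one X tip. The rearrangement may also alter segregation itself. Both factors are therefore uncertain, and corrections built on Mendelian expectations fail.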